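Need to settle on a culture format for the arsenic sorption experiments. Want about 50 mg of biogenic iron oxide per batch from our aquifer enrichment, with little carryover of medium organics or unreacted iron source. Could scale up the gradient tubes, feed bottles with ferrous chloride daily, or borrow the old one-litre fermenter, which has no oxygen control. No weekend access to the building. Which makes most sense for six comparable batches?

I'd use bottles fed with ferrous chloride, run Monday to Friday. Gradient tubes contaminate the product with agarose and FeS, and the fermenter only becomes attractive with a steady low-oxygen gas supply.

Fifty milligrams of oxide needs roughly 0.5 mmol of iron. For each batch, I'd pool four one-litre bottles, each holding 500 mL of bicarbonate-buffered medium at pH 6.2 to 6.4 under N2/CO2 with 1 to 2% oxygen. Skip organic buffers and minimize vitamins and phosphate, which competes with arsenic.

Inoculate on Monday with 5% liquid preculture, then add 100 µM anoxic ferrous chloride daily through Thursday, renewing the headspace each time. That supplies 0.8 mmol, leaving room for losses. Check pH and ferrous iron by ferrozine before feeding, and hold off if iron accumulates.

Pilot one week alongside a killed control, comparing iron loss over the first few hours after a feed to confirm that oxidation is mainly biological. If the rates are similar, lower the oxygen. If yield is short, add bottles.

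On Friday, wash the solids three times in anoxic background electrolyte and refrigerate them wet, drying only a subsample for mass, since drying changes sorption. Start all six batches from the same stock and use them at the same age. If they needn't be independent replicates, pooling and splitting gives the closest match.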